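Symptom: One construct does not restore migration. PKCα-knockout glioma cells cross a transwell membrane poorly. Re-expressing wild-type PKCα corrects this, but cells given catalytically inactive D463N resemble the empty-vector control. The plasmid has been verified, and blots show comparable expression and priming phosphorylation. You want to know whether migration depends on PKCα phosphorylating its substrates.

Possible causes: Migration may need catalysis, or it may need a conformation that D463N cannot maintain. Normal blots cannot separate these, because a folded, primed kinase can still lose functions such as partner binding. D463N binds ATP over 1,000 times more weakly than wild type and is regulated differently in cells. The equally inactive D463H loses only about 100-fold in affinity and generally reproduces or exaggerates wild-type behavior.

Remedy: The first step matters most.

1. Add D463H to the panel of D463N, wild type, and empty vector. An ATP-binding lysine mutant is a poor replacement because its priming may also be impaired.
2. Determine ATP and ADP affinities. For microscale thermophoresis, combine 50–100 nM labeled full-length protein with 10 mM MgCl₂ and twofold nucleotide dilutions starting in the millimolar range. Report a lower bound on Kd if there is no plateau. A thermal shift at one concentration is inadequate because nucleotides stabilize both mutants.
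3. Calculate occupancy as [ATP]/([ATP] + Kd), which neglects ADP competition.
4. Treat cells with 500 nM PMA for 0, 4, and 24 hours. Follow dephosphorylation, degradation, and partitioning in 1% Triton X-100, and rely most on the mutant that resembles wild type.
5. Repeat the transwell assay with the whole panel at matched protein levels.

Reading the outcome: Rescue by either mutant means migration can proceed without catalysis under these conditions. Because D463H is a gain-of-function allele and might bypass the usual mechanism, check for overshoot at endogenous expression. Failure of both, including one with near-normal regulation, supports a catalytic requirement. Follow up with acute inhibition, allowing for the conformational effects of ATP-competitive compounds. Until then, report only that D463N did not rescue and give both explanations.

Caution: The cellular evidence rests largely on overexpression in one glioma line, and other laboratories report mixed results. Use step 4 to check the distinction in your own cells.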